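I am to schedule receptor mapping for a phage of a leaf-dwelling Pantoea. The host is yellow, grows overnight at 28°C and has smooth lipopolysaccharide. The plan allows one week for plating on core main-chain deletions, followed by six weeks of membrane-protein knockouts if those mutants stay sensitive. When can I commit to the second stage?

That decision rests on breaking one thing and seeing whether the outcome survives. It will survive whenever something else can maintain it. Vinculin stays folded shut after one internal contact is weakened, simply because a second still grips.

My second grip could be a protein uncovered when truncation takes the O-antigen away. I don't know that Pantoea allows this, but I could spend six weeks chasing a receptor unused in wild type.

Plaques on truncations cannot exclude a core requirement, so I'll move the decision later. First I'll seek a branch deletion that preserves O-antigen, like Typhimurium's ΔwaaB, and book time for a ladder gel and complementation. I'll commit only after measuring plating and adsorption across the panel, including every mutant that still plaques.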